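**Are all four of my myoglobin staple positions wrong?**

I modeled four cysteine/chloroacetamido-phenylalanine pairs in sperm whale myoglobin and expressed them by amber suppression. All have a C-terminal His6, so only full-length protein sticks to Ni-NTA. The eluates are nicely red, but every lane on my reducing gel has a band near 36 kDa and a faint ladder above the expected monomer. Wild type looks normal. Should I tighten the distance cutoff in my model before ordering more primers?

**Best answer:** Keep your four designs and spend the primers on putting a TAA stop ahead of the His6. Proteins carrying chloroacetamido-phenylalanine, or its acrylamido and vinylsulfonamido relatives, can form dimers and oligomers when tagged and nickel-purified, even if the geometry is good. Your gel therefore cannot yet tell you whether the model is wrong. A protease site is a poor substitute, because chains may already be joined by the time you cut.

Express the untagged versions, then do the following.

1. Break the cells in 20 mM potassium phosphate with 10 mM NaCl at pH 6.0, and spin out the debris.
2. Apply the supernatant to SP Sepharose Fast Flow. Run a linear gradient to 500 mM NaCl in that buffer over 60 minutes at 1 mL/min.
3. Check fractions on a gel, since you no longer have a tag to select against truncated chains.
4. Pool the full-length material, concentrate it on a 10 kDa filter, and leave it overnight near pH 8.5 so that open staples have a chance to close.
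5. Transfer it into 50 mM potassium phosphate, pH 7.0.
6. Run SDS-PAGE next to the unstapled parent. A long-range staple migrates faster, so densitometry can estimate the stapled, parent-like and dimer fractions. Confirm closure by a 36 Da mass loss.
7. If dimer persists, remove it on Superdex 75 in the pH 7.0 buffer. Expect mostly monomer, although some designs may keep roughly a quarter as dimer.
8. Measure melting temperature, heme retention and activity. Even a complete staple can fail to stabilize, or can cost most of the activity.

Nobody knows whether the histidines, crowding on the resin or the buffer is responsible, and the evidence is limited. Save your nickel eluates and load them beside the new preparations to see the difference for yourself. Revisit the model only for pairs that still fail.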